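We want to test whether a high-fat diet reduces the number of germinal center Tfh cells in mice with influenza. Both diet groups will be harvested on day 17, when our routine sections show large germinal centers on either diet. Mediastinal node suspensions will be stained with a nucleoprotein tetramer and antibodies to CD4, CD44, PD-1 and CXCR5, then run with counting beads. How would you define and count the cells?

Use the standard PD-1^hi CXCR5^hi gate. It can mislead around days 6–7, when it holds cells with intermediate Bcl6 and germinal centers have yet to form. Labs have had mixed results on that point, so anyone sampling that early should check Bcl6 intensity against the peak. Your harvest is on day 17, with germinal centers established in both groups, and at that stage the ordinary gate selects the cells richest in Bcl6.

Begin with live single CD4+ cells and take the CD44^hi tetramer-positive fraction. Display PD-1 against CXCR5, using naive cells and a fluorescence-minus-one control to locate the CXCR5-negative boundary. Draw the high gate around the population brightest for both markers and apply it unchanged to every mouse. Process animals from both diets together, so that staining day is not confounded with diet.

Convert events to cells per node with the beads, since a difference in node size could change the total without changing the percentage. Report those cells as germinal center Tfh, and compare their number and frequency between diets.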